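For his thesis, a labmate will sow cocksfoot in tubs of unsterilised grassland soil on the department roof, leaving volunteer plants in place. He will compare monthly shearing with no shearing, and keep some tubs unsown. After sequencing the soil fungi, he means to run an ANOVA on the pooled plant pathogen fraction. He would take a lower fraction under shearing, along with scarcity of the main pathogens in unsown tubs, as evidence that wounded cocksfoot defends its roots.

Neither observation would establish that. Unsown tubs can differ in shade, moisture and volunteers, so a fungus missing from them need not live on cocksfoot. The pooled fraction can also shift mostly through one taxon with some other host. Clipping acts mainly through one variant of unconfirmed host in sweet vernal grass pots in one soil, and he must check whether his tubs do likewise.

Before writing about defence, he should list the commonest variants and test which genera respond. He should then repeat the ANOVA without the dominant responder and show both estimates. The important question is how much the shearing effect shrinks, which a change in significance cannot answer.

He also needs to check the leading taxa's identities and published hosts, and record the volunteers, including mosses. An abundant cocksfoot pathogen or generalist remains relevant.

Defence deserves an experiment if the effect survives among plausible cocksfoot pathogens. If it fades, he should describe it as largely one taxon's response and, where the host is unsure, look for infection in cocksfoot and volunteers separately.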